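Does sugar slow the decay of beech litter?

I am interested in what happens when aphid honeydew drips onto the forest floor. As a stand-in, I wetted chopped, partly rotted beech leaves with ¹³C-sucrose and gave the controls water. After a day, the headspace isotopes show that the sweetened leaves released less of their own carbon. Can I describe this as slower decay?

So far you can only describe it as lower respiration of litter carbon. Decomposers supplied with sucrose may use it for energy and keep digesting leaves to obtain nitrogen. Decay could even have accelerated.

Repeat the experiment with ¹⁵N pool dilution running beside it. Give extra jars the same sucrose or water, plus a small, evenly mixed spike of 99 atom% ¹⁵NH₄Cl. The soil recipe uses about 3 mg N/kg, which you should pilot on litter. Harvest separate jars immediately and after 4 and 24 hours, extract with 1 M KCl, and diffuse the ammonium onto acid traps with MgO for isotope analysis.

Gross ammonium production is [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ), where M is ammonium-N per litter mass, E is its atom% excess and t is elapsed time. Concentrations alone won't do, since microbes consume ammonium as it appears.

If sucrose lowers this rate too, your interpretation gains support. If it raises it, say that the fluxes decoupled, which hints at faster decay without proving it. I am extrapolating from sparse soil evidence, so let your paired measurements decide.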